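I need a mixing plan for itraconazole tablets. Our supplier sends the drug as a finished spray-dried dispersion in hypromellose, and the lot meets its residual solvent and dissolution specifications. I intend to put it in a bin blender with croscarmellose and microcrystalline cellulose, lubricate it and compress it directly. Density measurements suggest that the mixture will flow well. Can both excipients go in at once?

Yes, charge them together. Timing becomes a concern when dissolved drug dries in contact with microcrystalline cellulose, which can hinder or help release, even for a largely amorphous drug. Experience differs among labs, so anyone loading from solvent should try the superdisintegrant alone, add cellulose once dry, and verify that against both joint drying and a simple powder mixture.

Your dispersion arrives with its drying finished, and direct compression adds no liquid. Blend to uniformity, lubricate briefly, compress, and run your normal hardness, disintegration and dissolution tests.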